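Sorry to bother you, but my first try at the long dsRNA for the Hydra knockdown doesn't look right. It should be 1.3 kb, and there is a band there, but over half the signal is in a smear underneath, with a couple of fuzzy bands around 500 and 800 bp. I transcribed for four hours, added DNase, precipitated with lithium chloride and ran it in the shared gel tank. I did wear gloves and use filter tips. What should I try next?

My best bet is unpaired or incomplete strands, since you don't mention annealing and single strands run as fuzzy bands below the duplex. The prep may well be rescuable.

1. Try annealing first. Heat an aliquot in TE with 100 mM NaCl to 85°C for three minutes, then cool it over an hour. Run it beside untreated RNA in a cleaned tank with fresh buffer. If the 1.3 kb band strengthens, anneal the rest.

2. If both lanes now look clean, the shared tank was probably degrading your sample, as miniprep RNase often ends up there.

3. If the smear persists, treat an aliquot with RNase T1 in 0.3 M NaCl, which spares duplex. If that clears it, treat the batch and repurify. Next time, transcribe the strands separately and anneal equal amounts.

4. Run the DNA template too, because shorter PCR products make shorter dsRNAs. If you see any, gel purify the correct band.

5. With a clean template and surviving bands, suspect early termination or RNase during the prep. Repeat with fresh reagents and RNase inhibitor for two hours at 30°C, saving samples before and after DNase to see when the smear appears.

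Should it still misbehave, switch to a 500 to 700 bp piece of the gene, which is easier to make and usually sufficient for knockdown.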